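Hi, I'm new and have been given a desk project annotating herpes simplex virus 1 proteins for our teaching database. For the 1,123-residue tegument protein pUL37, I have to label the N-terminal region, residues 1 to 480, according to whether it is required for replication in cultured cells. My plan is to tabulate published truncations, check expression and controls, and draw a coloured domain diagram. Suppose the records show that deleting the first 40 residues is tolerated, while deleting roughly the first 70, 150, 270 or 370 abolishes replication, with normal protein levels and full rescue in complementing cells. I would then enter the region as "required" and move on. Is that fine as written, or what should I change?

The label makes a claim about what happens when residues 1 to 480 are absent, so each construct has to be compared with that condition. A truncation removes sequence, but it also creates a new terminus and leaves something behind. The lethal deletions here retain roughly 410, 330, 210 and 110 residues of the region. None removes it entirely.

Several ordinary explanations can be dismissed. Normal protein levels argue against failed translation or degradation. Full rescue in complementing cells places the defect in pUL37, making secondary mutations or damage to neighbouring genes unlikely. Tolerance of the 40-residue deletion shows that a new starting point is not harmful in itself.

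The leftover sequence is harder to dismiss. The N-terminal part of pUL37 is a folded helical structure, and cutting into it can expose surfaces that are normally buried. Such a remnant could misfold, mislocalize the protein or obstruct the C-terminal portion without reducing abundance. Rescue would still occur, because the complementing cells supply a separate, intact molecule. It argues against the mutant poisoning normal pUL37, but says nothing about a remnant disabling the chain to which it is attached.

Four lethal deletions are consequently less independent than they appear, since all could share this defect. The transition between 40 and 70 residues might mark the start of an essential function, or merely the point where cuts begin to break the fold. A clean deletion of the whole region could still replicate, and these records would look exactly the same.

Change the entry to "Requirement not established: deleting residues 1 to 40 is tolerated, longer partial deletions abolish replication, and complete deletion is untested in these records." Colour the region as undetermined. Interference by a misfolded remnant is only a risk, but it is quite certain that these controls do not exclude it.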